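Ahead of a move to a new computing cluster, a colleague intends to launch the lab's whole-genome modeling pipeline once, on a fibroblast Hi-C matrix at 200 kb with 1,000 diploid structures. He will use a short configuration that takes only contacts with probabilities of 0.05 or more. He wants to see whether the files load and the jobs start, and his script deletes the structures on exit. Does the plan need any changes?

Structures like these are produced by converting Hi-C contact probabilities into restraints, assigning each contact to a corresponding share of the population, and optimizing the coordinates. The cutoff determines how much of the matrix takes part. Raising it leaves fewer contacts to fit and fewer stages to run.

A high value causes trouble when someone wants nuclear positions from Hi-C alone. With idealized, simulated fibroblast contacts at this resolution and population size, the many interchromosomal pairs that each appear in a few structures are jointly needed to reproduce the reference radial positions. Even 0.008 leaves out too many. A run meant to locate loci would therefore descend in converged stages to about 0.002, and with an experimental map it would be compared with a 0.008 build against a measurement kept out of the fit.

Here, however, the script deletes the structures. Nobody will read a position from them, and a misplaced chromosome has no bearing on whether a file opens or the scheduler accepts a job. Additional stages would use cluster time without helping to answer either question. He can follow the ordinary procedure.

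1. Point the short configuration at the matrix and genome files in their new locations, leaving the cutoff at 0.05.
2. Submit the pipeline through the queue that the lab intends to use.
3. Read the logs to confirm that every input was found and parsed.
4. Check the scheduler's records to confirm that the worker jobs started.
5. Correct any path, permission or environment errors and resubmit if necessary.
6. Save the logs and let the script remove the coordinates.

The configuration suits its purpose, and he should launch it as written.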